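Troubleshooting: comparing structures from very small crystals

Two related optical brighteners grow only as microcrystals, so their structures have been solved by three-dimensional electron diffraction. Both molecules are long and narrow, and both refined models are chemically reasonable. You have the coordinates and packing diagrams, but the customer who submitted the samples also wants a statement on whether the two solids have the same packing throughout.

The usual shortcut is to accept one default software match, which may cover only part of the packing, whatever instrument supplied the coordinates. XPac's 3-D construct can consist of alternating molecules, while Mercury's 15-molecule overlay can capture a lone double layer that stacks differently in each solid.

To resolve this, display the XPac construct and search for excluded molecules. Then run Mercury with molecular differences permitted and 20 to 30 molecules, confirming visually that they extend outside the double layer. Report isostructurality only when nothing is excluded and the entire cluster superimposes.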